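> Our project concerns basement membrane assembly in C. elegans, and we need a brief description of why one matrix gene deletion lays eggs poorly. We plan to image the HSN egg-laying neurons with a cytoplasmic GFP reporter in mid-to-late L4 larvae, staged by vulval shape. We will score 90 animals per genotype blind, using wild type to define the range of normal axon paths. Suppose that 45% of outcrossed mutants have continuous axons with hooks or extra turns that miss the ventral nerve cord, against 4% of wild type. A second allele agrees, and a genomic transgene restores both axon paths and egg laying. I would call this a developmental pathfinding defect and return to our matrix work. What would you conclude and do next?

That 45% counts animals whose fluorescent axon follows an abnormal route at one stage. To read it as pathfinding, we need the trace to represent the axon, the comparison to be fair, and the route to have gone wrong during development.

I wondered first about delay, since a slow mutant could have axons that just haven't arrived. But you stage by vulval shape, and immaturity would give short axons, whereas these have hooks and extra turns. Patchy GFP or degeneration would give gaps or beading, and these are continuous. Normal variation and reporter effects are covered by blind scoring against wild type, and roughly 40 animals against four is far beyond sampling noise. A background mutation hardly survives outcrossing, a second allele and rescue.

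The more interesting alternative for a matrix gene is that axons grow correctly and are displaced later, because basement membrane also holds neurons in place. That would trouble me in adults. From what I know of HSN, though, its axon grows ventrally and along the cord around late L3 and L4, so you are looking soon after outgrowth and before any strain from egg laying or retained eggs. A snapshot can't exclude very early slippage, but wrong turns that miss the cord at this age fit misguidance well, and filming outgrowth is unlikely to alter your brief description.

Could egg laying vary independently of the axons? It could, since the transgene restores the gene wherever it normally acts, including any role in the vulva or its muscles. Rescue therefore ties both phenotypes to the gene without proving that one wholly causes the other. HSN drives egg laying, so a contribution is very plausible, and your project doesn't depend on measuring its share.

I'm fairly confident your reading is right. Write that loss of the gene causes a developmental HSN pathfinding defect that probably contributes to poor egg laying, and return to the matrix work without further experiments.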